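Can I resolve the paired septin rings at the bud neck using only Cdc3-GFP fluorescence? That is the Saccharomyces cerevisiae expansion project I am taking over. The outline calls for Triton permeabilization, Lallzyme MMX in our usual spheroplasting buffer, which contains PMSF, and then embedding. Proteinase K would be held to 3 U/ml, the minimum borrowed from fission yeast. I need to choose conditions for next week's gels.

I need to make that buffer without PMSF. Combined with Lallzyme and this little proteinase K, it leaves fission yeast misshapen, underexpanded or not expanded at all, and budding yeast might fare no better. I'll try to preserve GFP by saving Triton for the proteinase K buffer, at 0.2%, and later adding 0.05% fresh glutathione during gelation. A different species or wall treatment calls for retitration, so next week I'll compare a measured 3 U/ml with higher doses and keep the brightest condition whose cells and bud necks expand evenly.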